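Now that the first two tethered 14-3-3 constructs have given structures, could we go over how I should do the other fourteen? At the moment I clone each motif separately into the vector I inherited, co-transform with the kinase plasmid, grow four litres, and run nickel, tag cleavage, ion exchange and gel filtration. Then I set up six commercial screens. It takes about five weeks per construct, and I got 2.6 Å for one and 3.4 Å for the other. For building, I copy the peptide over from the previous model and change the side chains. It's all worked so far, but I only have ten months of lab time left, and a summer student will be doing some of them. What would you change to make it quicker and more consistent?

I'd run them as parallel batches, with a shorter purification and seeded crystallisation. Fourteen at five weeks each is about sixteen months, so working serially won't fit.

1. Order all fourteen as synthetic fragments or finished clones in the backbone that gave 2.6 Å. First check the inherited linker and cloning junctions for serines or threonines, since these can be phosphorylated and compete with weak motifs. With PKA, even a serine just before the motif's arginines may be modified and bind backwards. Change them all to glycine or alanine now, and retest your best motif alongside the rest.
2. Make one batch of competent cells already carrying the kinase plasmid. Test everything at 50 mL, checking solubility and Phos-tag shift against kinase-free controls.
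3. Grow one litre each, four to six constructs at a time, scaling up only poor expressers. Around 3 to 5 mg is plenty for nanolitre drops.
4. Use nickel, overnight cleavage, reverse nickel and gel filtration. Keep ion exchange for preps with mixed phosphorylation. Get an intact mass for each, and map the sites if the phosphate count is unexpected.
5. Set up two commercial screens and a grid around your successful conditions, at about 10 and 20 mg/mL. Cross-seed from the 2.6 Å crystal form, and save the other screens for failures.
6. Stop copying the peptide across, because at around 3.4 Å a wrong register or direction can survive refinement. Start from the peptide-free 2.6 Å model, refine, and build into the difference density from the phosphate outwards. Where side chains are unclear, count residues along any connecting density from 14-3-3's conserved C-terminal tryptophan, and try both directions. Keep the same free reflections for isomorphous crystals. Recheck your 3.4 Å peptide against an omit map too.

Give the student a written protocol, a shared tracking sheet and three or four good expressers, with your best construct as a positive control. Do the peptide assignments yourself.

Allow each construct two rounds of optimisation, then switch to unfused 14-3-3 with a two- to threefold excess of synthetic phosphopeptide, which is also the better route for motifs your kinase ignores. Tackle the most important motifs first, and reserve the last two months for refinement and deposition.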